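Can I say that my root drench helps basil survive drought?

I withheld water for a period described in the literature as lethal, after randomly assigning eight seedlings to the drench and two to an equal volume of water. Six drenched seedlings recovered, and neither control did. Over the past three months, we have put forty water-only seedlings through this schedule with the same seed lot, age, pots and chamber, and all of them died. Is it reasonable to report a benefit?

Yes. Two controls would be too few if the claim of lethality came only from a paper, which might have tested a single plant. You have forty recent untreated deaths in your own setup, however. The one-sided 95% upper limit on untreated survival is therefore 1 − 0.05^(1/40), or about 7%. Even at that rate, you would expect fewer than one survivor in eight, and six would be extremely unlikely. Report that the drench improved survival under these conditions, giving the treated, concurrent control and earlier control counts separately.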